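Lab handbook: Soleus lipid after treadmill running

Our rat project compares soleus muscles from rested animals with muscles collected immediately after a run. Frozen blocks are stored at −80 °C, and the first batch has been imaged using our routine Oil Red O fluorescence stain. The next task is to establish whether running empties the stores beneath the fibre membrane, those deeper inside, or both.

Confirm any regional result with BODIPY 493/503 or electron microscopy. Oil Red O detects far fewer droplets and overweights the fibre edge, so a loss throughout the fibre can appear confined to its rim. Agreement among rats is no protection, because all their sections received the same dye.

1. Cut spare cryosections and put rested and exercised samples on each slide, so that they share staining conditions.
2. Fix, then label fibre type and laminin, which marks the boundary. Apply BODIPY for 20 minutes in darkness.
3. Excite at 488 nm and record the emission window, since it affects which signal you collect. Image within about a day, because droplet counts can fall during storage and repeated imaging even while stained area holds steady.
4. Separate the centre from a 2 µm outer band, then repeat with 5 µm. The narrower band may better represent subsarcolemmal lipid.
5. Apply uniform thresholds and calculate content as 100 × stained area / region area. Record droplet density and size to distinguish fewer droplets from smaller ones.
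6. Begin with at least 13 fibres per type per muscle. Repeatedly subsample a larger pilot set to find where the mean stabilises in rats.
7. Measure the same fibres in serial sections and calculate the coefficient of variation, 100 × SD / mean. Your effect should exceed this technical scatter.
8. Test the region-by-exercise interaction, with the rat as the experimental unit. Significance in one region alone does not show that the regions differ.

The evidence behind this advice is limited and comes from human muscle, and BODIPY may have its own bias. Compare both dyes on neighbouring rat sections to check. If confirmation is impossible, describe the first batch as changes in staining, state that central losses could have gone undetected, and make no claim that running favours peripheral stores.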